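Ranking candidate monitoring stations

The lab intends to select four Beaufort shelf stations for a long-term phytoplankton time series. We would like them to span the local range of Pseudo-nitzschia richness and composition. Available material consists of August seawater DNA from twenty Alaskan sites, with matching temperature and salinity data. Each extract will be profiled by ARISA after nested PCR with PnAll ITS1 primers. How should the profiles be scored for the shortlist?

A quick ranking by peak number would credit some stations with a Pseudo-nitzschia species they do not have. In these waters the assay commonly gives a 190 bp peak from another diatom, Fragilariopsis oceanica. Including it doubles richness at a one-species station and reduces every true proportion by its share of the signal. That share tends to be larger in colder, saltier water, so stations could look ecologically distinct for the wrong reason.

Why would genus-specific primers pick it up? The likely explanation is that its sequence matches them perfectly. Our scoring does not depend on that explanation, because sequencing has established whose peak it is.

1. Calibrate fragment sizes against sequenced products. Raw readings can be about 4 bp short, enough to misname a peak.
2. Keep 1 bp resolution and sequence the common peaks, because some species lie very close together.
3. Assign 142 bp to P. pungens, 147 to P. obtusa, 150 and 151 to P. seriata, 168 to P. delicatissima, 178 to P. arctica and 180 to P. granii. Count the two P. seriata sizes once, as they are genotypes of one species.
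4. Enter 190 bp as F. oceanica and never as Pseudo-nitzschia. This is the key step, since it keeps the false species out of the ranking.
5. Leave other sizes unassigned, even to genus. They could be other genera or real Pseudo-nitzschia, so setting them aside may lower richness too far.
6. First try scoring with confirmed targets only. Richness is the number of confirmed species present, and each proportion is that species' signal divided by all confirmed signal.
7. Score again with all peaks, and compare values, rankings and trends with temperature and salinity. If they barely move, this choice does not affect station selection.
8. Draw up the shortlist from scores labelled as confirmed species only, showing F. oceanica and unassigned peaks separately as shares of total signal so that the team sees them when choosing.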